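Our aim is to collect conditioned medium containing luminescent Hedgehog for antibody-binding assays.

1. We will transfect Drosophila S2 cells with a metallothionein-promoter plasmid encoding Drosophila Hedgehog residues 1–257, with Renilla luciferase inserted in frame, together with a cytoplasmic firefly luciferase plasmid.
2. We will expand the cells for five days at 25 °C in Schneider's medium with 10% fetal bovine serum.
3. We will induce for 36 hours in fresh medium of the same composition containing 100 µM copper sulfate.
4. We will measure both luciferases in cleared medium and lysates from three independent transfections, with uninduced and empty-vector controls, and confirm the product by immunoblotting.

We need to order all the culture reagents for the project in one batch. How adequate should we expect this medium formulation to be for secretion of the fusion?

Residues 1–257 cover the Hedgehog signal sequence and signalling domain but omit the C-terminal domain that attaches cholesterol. That matters for the medium, because fully lipidated Hedgehog clings to membranes and depends on release machinery and carriers such as lipoproteins. This fusion may still acquire palmitate at its N terminus, but without cholesterol I expect it to be released fairly readily. I see no reason to order a lipid supplement or special carrier, particularly with 10% serum present.

I next wonder about the copper, since serum albumin and the amino acids in Schneider's medium will bind some of it. Although 100 µM is below the dose often used for maximal induction, it should still drive the metallothionein promoter, and a luminescent product does not demand maximal expression. Copper can also stress cells and inhibit enzymes, but S2 cells generally tolerate considerably more, and that same binding leaves little free metal to act on the luciferase or the antibodies.

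Serum can raise the background glow of coelenterazine, which might look like secreted Renilla activity. The empty-vector medium will reveal that background, while the uninduced cultures will show promoter leakiness. Serum also brings some bovine immunoglobulin, which could compete for protein A or G in a later capture step, but no such step is specified and it would not affect secretion. Meanwhile, the abundant protein should help keep a dilute fusion from sticking to plastic.

My remaining concern would be mistaking leakage or breakdown for secretion. Cells could become crowded over five days, but they receive fresh medium for induction, and cytoplasmic firefly luciferase provides a check on lysis. A much greater share of Renilla than firefly in the medium would support real export. The immunoblot will then show whether the product is the intact fusion or a cleaved fragment. Some plasmid will be diluted during expansion, but I would expect that to reduce yield without changing what medium the cells need.

I am fairly confident that Schneider's medium with 10% serum and 100 µM copper sulfate will be adequate for this construct. I would order the reagents and proceed as outlined.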